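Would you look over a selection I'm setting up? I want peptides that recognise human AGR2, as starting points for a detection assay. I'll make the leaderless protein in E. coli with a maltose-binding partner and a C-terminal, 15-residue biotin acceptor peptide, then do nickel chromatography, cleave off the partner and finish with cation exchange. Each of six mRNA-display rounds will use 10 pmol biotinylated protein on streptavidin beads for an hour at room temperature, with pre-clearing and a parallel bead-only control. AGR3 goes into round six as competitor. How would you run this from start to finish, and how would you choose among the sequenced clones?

The bead-only control cancels binding to streptavidin and the matrix, but the target beads differ in more than AGR2's own surface. They also carry the acceptor peptide and any residual fusion protein. Tag binders would have to rival AGR2 binders to take over, which is unlikely when a short, flexible tag competes with a folded domain. Cation exchange should separate acidic maltose-binding protein from basic AGR2 well. Testing finalists on untagged protein covers both possibilities.

That basic surface could also attract the fusions' nucleic acid, which bare beads would not reveal. Such binding is largely independent of the encoded peptide, so it mainly adds background, and physiological salt with carrier nucleic acid should keep it small.

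Finally, AGR3 competes only if it stays in solution. It should be unbiotinylated and in roughly 10- to 100-fold excess. One round will deplete cross-reactive clones without eliminating them.

The plan is sound. Biotinylate with BirA, by co-expression or in vitro, and confirm purity and modification by mass spectrometry and a streptavidin gel shift. In each round, transcribe, attach the puromycin linker, translate, purify the fusions and reverse-transcribe. Pre-clear, then bind for the hour to 10 pmol of target on biotin-blocked beads, in about 150 mM salt with Tween, BSA and tRNA. Wash more stringently as rounds progress, measure recovery by qPCR and amplify minimally. Recovery should climb well above the bead-only control in later rounds. Split round six into arms with and without AGR3, and sequence both, along with earlier pools and the bead-only output.

Choose families that rise across rounds, persist with AGR3 and are scarce on bare beads, giving enrichment more weight than final abundance. Synthesise about ten representatives and measure binding to untagged AGR2, AGR3 and streptavidin. Advance those that still capture native AGR2 from the intended sample matrix when immobilised.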